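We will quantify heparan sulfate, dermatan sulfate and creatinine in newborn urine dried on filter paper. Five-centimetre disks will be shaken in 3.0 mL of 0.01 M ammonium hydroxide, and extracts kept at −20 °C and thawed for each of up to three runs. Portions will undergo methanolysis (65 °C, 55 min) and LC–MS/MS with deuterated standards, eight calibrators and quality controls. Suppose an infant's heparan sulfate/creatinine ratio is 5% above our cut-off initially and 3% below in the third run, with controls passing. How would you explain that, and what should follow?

The two results differ by about 8%, which should first be compared with the precision of the assay. The ratio combines two measurements, one of which depends on a chemical cleavage, and a between-run coefficient of variation of roughly 5 to 10% would be unremarkable. At that precision, the difference between two runs of the same extract has a standard deviation of roughly 7 to 14%. Passing controls are fully compatible with such a shift, since acceptance limits are commonly around 15%. The laboratory's own control records will give the appropriate figure.

Storage and repeated thawing in ammonium hydroxide might seem an explanation for the lower third result. For that to hold, heparan sulfate would have to be lost faster than creatinine. It is a robust polysaccharide, the base is dilute, and the extract spends nearly all its time frozen. Methanolysis also breaks the chains into disaccharides for measurement, so modest prior fragmentation would matter little. Any alkaline conversion of creatinine to creatine would raise the ratio, the opposite of the observed change, and evaporation would concentrate both analytes equally. Three thaws are therefore an unlikely cause.

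The results average about 1% above the cut-off, and neither is distinguishable from it. The later value does not overrule the first, and further runs of the same extract would do little to settle the infant's status. A borderline zone based on measured imprecision should be defined in advance so that such samples are handled consistently.

This is ordinary analytical variation in a sample lying at the threshold. Report it as borderline and request a fresh urine specimen, interpreting heparan and dermatan sulfate together against age-appropriate limits. If that specimen is clearly normal, the screen can be closed under the programme's rules. If it remains borderline or is elevated, proceed to the relevant lysosomal enzyme assays and metabolic referral.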